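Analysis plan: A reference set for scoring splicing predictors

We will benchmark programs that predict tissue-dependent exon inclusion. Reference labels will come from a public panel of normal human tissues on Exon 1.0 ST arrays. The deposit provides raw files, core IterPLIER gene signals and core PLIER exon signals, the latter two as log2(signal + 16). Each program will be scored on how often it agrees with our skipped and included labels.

The deposited gene and exon signals come from different summarizers, in a combination that ties splicing calls to expression. Among significant exons, about 90% in up-regulated genes come out as skipped and about 95% in down-regulated genes as included. A program that merely guessed the opposite of gene direction could therefore score well while knowing nothing about splicing.

We will rebuild both levels from the raw files with RMA, adding no constant to its log2 output. For every tissue contrast, labels will derive from exon log2 change minus gene log2 change.

Before freezing the labels, we will correlate that index with gene change across exons and tabulate the two labels separately for rising and falling genes. The magnitude of the correlation will govern acceptance, regardless of its p-value. A contrast near -0.4 or beyond, with lopsided counts that reverse, will be withheld.

Removing the skew does not certify any single label. We will therefore admit contrasts with roughly balanced counts and correlations within about 0.1 of zero, and base the final ranking on events confirmed by RT-PCR.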